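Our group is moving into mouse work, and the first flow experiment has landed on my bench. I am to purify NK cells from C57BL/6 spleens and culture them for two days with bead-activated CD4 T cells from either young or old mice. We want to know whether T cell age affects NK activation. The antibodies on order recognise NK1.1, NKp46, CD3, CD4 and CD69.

I must put a tracking dye on the purified NK cells before they meet any T cells, and let that dye define them. Human NK cells kept with activated T cells can become CD3-positive and faintly CD4-positive. If mouse cells do likewise, a CD3−CD4− gate would remove real NK cells, probably those with most contact. Should young and old T cells transfer different amounts, uneven losses could distort the age comparison.

Once purity is confirmed, I'll start from 5 µM CFSE for 10–15 minutes at room temperature, followed by quenching and washing, and reduce the dose if viability suffers. Every comparison will use that same preparation, alongside undyed NK and T-only controls. I'll break up conjugates with EDTA and pipetting, select live CFSE-positive singlets, and confirm NK1.1 and NKp46 without excluding on CD3 or dim CD4. Divided cells must still be brighter than undyed ones.

I am extrapolating from limited human evidence. To test it, I'll compare CD69 in the labelled cells that a negative gate would keep and those it would discard.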